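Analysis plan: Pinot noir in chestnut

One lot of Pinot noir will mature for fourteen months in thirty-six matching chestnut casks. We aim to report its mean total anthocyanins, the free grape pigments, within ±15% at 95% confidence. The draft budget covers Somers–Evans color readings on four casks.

Between-cask variation will be measured before the count is fixed. Low-anthocyanin Touriga Franca, after a year in new French oak, shows Somers–Evans anthocyanin coefficients of variation (CV, standard deviation/mean) around 30–50%. Should our Pinot behave likewise, four casks would give roughly ±60%.

Near month fourteen, we will sample six casks twice, running triplicate Somers–Evans and liquid chromatography, with paired draws assayed on different days. Pairs differing as much as casks will prompt handling corrections and a repeat. If only Somers–Evans scatters, we will try chromatography first. The chosen assay's CV will set the count: n = (t × CV/15)², with Student's t at n − 1 degrees of freedom.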